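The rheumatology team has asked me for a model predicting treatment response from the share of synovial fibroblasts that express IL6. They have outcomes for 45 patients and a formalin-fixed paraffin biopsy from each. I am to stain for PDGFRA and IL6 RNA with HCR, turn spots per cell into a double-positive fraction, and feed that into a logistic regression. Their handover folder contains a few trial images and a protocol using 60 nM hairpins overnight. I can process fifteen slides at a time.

My predictor is only as good as the positive calls. A full night at 60 nM can add spots where there is no target, probably from stuck or self-triggered hairpins. That could manufacture IL6-positive fibroblasts, and regression would not repair it. I could shorten the reaction, but true spots would fade into the autofluorescence. I would rather reduce each hairpin to 6 nM and keep the hours.

I only have one laboratory's word for that improvement, with no figure for its size, so spare synovium comes first. I'll run serial sections at 6, 20 and 60 nM, duplicate each without probes to measure false calls, and leave hairpins off another to see native fluorescence. The lowest concentration that keeps known positive cells detectable becomes the setting for every patient.

If that is 6 nM, a batch needs 1,500 µL. Multiplying by 6 nM and dividing by the 3,000 nM stock gives 3 µL of each of four hairpins, plus 1,488 µL of amplification buffer.

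Once the probes are washed off, I'll rest the sections in amplification buffer. Each hairpin gets its own tube, 90 seconds at 95 °C, and half an hour cooling in a dark drawer. Then I'll mix, add 100 µL per slide, coverslip, and allow 12 to 16 hours at room temperature away from light. Next morning I'll wash in 5× SSC with 0.1% Tween 20 for 5, 15, 15 and 5 minutes, counterstain nuclei, add autofluorescence quencher and mount.

An unstained channel will flag autofluorescent cells for removal. I'll tally spots in dilated nuclear masks, cut each distribution at its upper tail, and check by eye that the selected cells resemble fibroblasts. On a spare section, PDGFRA should seldom overlap with the leukocyte marker PTPRC.

Only then will I calculate each patient's fraction and fit the model, making no claims about absolute transcript numbers.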